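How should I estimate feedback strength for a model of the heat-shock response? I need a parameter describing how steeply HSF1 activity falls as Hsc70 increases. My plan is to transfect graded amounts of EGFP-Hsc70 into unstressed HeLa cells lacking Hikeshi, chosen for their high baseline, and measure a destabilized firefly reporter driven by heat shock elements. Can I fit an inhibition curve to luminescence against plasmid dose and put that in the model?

Each point on such a curve reflects how much luciferase is transcribed, how much of the enzyme stays active, and where the added Hsc70 ends up. Hsc70 has to reach the nucleus to repress the reporter, and Hikeshi is its carrier. In your cells, untargeted EGFP-Hsc70 increases the light, so your fit would give feedback of the wrong sign. With a nuclear localization signal (NLS), the fusion gives a strong, dose-dependent decrease.

Collect the data this way.

1. Make NLS-tagged EGFP-Hsc70 your main dose series. This matters more than any choice of equation. Run untargeted and export-tagged series as compartment controls.

2. Seed a 96-well plate with 10,000 cells in 100 μl per well.

3. After 24 hours, transfect 110 ng of DNA per well, of which 37 ng is reporter. Vary the Hsc70 plasmid within the remaining 73 ng and fill up with control vector. Include vector-only wells, plus wells with Hikeshi restored, which lowers the signal by an independent route.

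4. Read luminescence one day later. Subtract background and divide each value by the vector-only mean.

5. Measure HSPA1A and DNAJB1 by qPCR in matching cultures across the doses. Your parameter describes transcription, which light alone cannot establish.

6. To see whether the light readings need an enzyme-level correction, express the same luciferase constitutively, with and without added Hsc70. One day after transfection, give half the wells 25 μg/ml cycloheximide for two hours at 37°C. The fraction of activity retained is treated luminescence divided by untreated luminescence.

7. Fit the NLS series. Plasmid dose is only a stand-in for nuclear Hsc70 concentration, so treat the resulting strength as relative.

Put a repression term in the model if both readouts fall with NLS-Hsc70, and base its size on the transcripts if they disagree about how much.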